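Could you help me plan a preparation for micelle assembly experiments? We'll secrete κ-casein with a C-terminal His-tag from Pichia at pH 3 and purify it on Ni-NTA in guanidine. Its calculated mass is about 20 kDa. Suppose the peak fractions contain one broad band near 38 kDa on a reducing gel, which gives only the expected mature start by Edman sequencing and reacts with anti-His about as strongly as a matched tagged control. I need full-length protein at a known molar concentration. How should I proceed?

Your band has a single correct start and carries its C-terminal tag, so both ends are accounted for. Treat it as full-length κ-casein and carry on with the preparation.

A high band of Pichia-secreted κ-casein misleads when its length is inferred from mobility or nickel binding alone. Mannosylated fragments can run above the intact mass, and tagless ones copurify. Your identification rests on the ends themselves, so the position at 38 kDa does not count against it.

1. Pool the peak fractions using the gel you already have. Leave out the dilute edges of the peak, which add volume and little protein.

2. Dialyze the pool into the starting buffer for your assembly experiments. Use a membrane with a cutoff well below 20 kDa and several buffer changes to remove guanidine and imidazole.

3. Centrifuge the dialyzed material to remove any precipitate, and keep the supernatant as your stock.

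4. Measure absorbance at 280 nm. Since κ-casein self-associates and can scatter light, dilute an aliquot into guanidine and read it against a matching blank.

5. Divide the absorbance by the path length and by the molar extinction coefficient calculated from the mature tagged sequence, then multiply by the dilution factor. This gives the molar concentration of chains.

6. If you need polypeptide mass concentration, convert with the calculated 20 kDa. On that basis, 1 mg/mL is about 50 µM. The 38 kDa value describes migration and does not enter the calculation.

7. Freeze single-use aliquots, labeled with the concentration and buffer.

Record the product as full-length κ-casein with an apparent mass of 38 kDa, cite the sequencing and blot you already hold, and set up the micelle experiments.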